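Living things respond to being measured. To record a neuron, researchers often open it to a fluid-filled pipette. At certain rat cortical synapses, this nearly doubles transmission within half an hour, possibly by draining away a natural restraint on release. The eventual reading is beautifully steady, but partly made by the method.

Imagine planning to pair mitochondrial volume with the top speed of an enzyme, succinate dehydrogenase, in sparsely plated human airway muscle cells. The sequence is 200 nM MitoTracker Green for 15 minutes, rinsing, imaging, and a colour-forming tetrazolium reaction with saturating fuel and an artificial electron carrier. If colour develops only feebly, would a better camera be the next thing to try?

Here too, gaining a view means entering the machinery, which may then run differently. The dye is this experiment's pipette. Whereas the synapse speeds up, however, this enzyme slows, so a better camera could just document an underestimate more sharply.

Ordinary MitoTracker Green staining can cut the enzyme's maximal activity, rinses and carrier notwithstanding. The evidence is slim and the chemistry unsettled, so first compare stained and unstained sister cultures, 20–30 cells apiece. For paired measurements, switch to green fluorescent protein targeted to the mitochondrial interior, which causes no detectable slowing. Use it throughout, since it makes mitochondrial volume read higher than MitoTracker Red does.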